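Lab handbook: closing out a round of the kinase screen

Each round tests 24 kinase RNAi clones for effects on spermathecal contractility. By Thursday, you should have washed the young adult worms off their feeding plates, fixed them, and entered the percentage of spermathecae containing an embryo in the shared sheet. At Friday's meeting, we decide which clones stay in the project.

1. Advance clones with raised occupancy, since this suggests slow or failed transit.
2. Keep the normal scorers. They can still fail most transits when immobilized, possibly because crawling helps expel embryos. How often this happens is unknown.
3. Film their first ovulations on 5% agarose with 0.05 µm polystyrene beads, because further counting may reveal nothing.
4. Compare failures with identically mounted controls, which should almost always succeed, because mounting itself can disturb transit.
5. Retire a clone only when counts and movies both look normal. Unfilmed clones remain unresolved.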